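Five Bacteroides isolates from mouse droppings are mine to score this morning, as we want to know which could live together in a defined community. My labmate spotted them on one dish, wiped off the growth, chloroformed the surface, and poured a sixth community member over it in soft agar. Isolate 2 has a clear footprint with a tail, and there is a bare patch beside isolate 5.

I cannot blame isolate 5 just for being nearby. Liquid overlay may pick up a poorly diffusing peptide and deposit it across the dish, so both tail and patch could be real inhibition from isolate 2. I will log the patch as having an unknown source and rerun all five individually, plus a dish with no producer. Recurring inhibition counts, whatever its shape, provided that control lawn is intact. Because this explanation is not proven, I will also pour duplicates from opposite sides and see whether the tails follow.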